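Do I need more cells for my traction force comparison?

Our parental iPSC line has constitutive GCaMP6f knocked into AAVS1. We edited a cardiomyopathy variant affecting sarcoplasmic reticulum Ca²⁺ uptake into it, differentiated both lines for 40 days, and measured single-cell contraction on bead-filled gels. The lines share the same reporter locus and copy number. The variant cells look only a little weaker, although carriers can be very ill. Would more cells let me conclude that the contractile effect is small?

More cells would only sharpen your estimate of the effect in cells that express GCaMP6f. That protein has been binding Ca²⁺ throughout differentiation. It can ease Ca²⁺-driven stress in diseased cells and cost healthy cells some force, so identical copy number does not guarantee identical consequences. A large deficit could look small.

What you most need is the same variant and control pair without the reporter. Differentiate all four lines side by side several times, matching gel stiffness, age, pacing and external Ca²⁺. Your answer is 1 − (mean variant force / mean control force) in the reporter-free pair.

To test the reporter as an intervention, fit log force against genotype, reporter and their interaction, accounting for batch. The exponentiated interaction estimates the variant-to-control ratio with the reporter divided by that without it, and values above one indicate masking. An empty cassette at AAVS1 in both genotypes separates insertion effects from sensor effects. Plot absolute forces too, to tell rescue from control impairment.

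This bias is not established for every variant. Until you have checked yours, say that the deficit applies to reporter-expressing cells and may be considerably understated.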